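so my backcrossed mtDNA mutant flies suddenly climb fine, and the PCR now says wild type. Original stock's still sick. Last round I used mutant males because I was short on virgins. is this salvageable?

That line isn't salvageable, but the experiment is. mtDNA comes from the mother, so using mutant males replaced the mutation with your background strain's wild-type mtDNA. Further crossing within that line won't restore it.

1. If you have flies from before that cross, genotype them and resume with their virgin females, which preserves your progress.
2. Otherwise, cross virgins from the original stock to males of your background strain. The accidentally wild-type males also work, and carry your backcrossed nuclear background.
3. Use mutant-line virgins every generation, usually for six to ten in total, checking the PCR as you go.

Expand the sick stock now, and keep each generation until the next is verified. To get more virgins, clear the bottles, hold them at 18°C overnight and collect within 16 hours.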